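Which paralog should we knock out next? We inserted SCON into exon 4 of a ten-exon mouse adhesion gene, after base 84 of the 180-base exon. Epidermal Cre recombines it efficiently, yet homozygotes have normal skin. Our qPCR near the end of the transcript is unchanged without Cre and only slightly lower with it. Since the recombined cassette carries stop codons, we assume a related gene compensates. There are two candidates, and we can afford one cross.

Hold off on the cross, because your first gene may still work. The cassette's donor survives Cre and can splice to exon 5, removing the stop codons together with the rest of exon 4. For you, that portion is 180 − 84 = 96 bases. Its loss preserves the frame and could leave a functional protein 32 amino acids shorter. Your qPCR would count that message as normal.

Quantify the junction of that portion with exon 5 in wild-type, Cre-negative and recombined epidermis. Express it and your existing assay as 100 × 2^(−ΔΔCt) percent of wild type. A deficit at the new junction supports skipping, which at affected loci is partial before Cre and essentially complete afterwards. Then amplify from exon 3 to several downstream exons and sequence all bands, looking for a product 96 bases short. Examine the protein too.

Experience with artificial introns is mixed, and the prevalence of skipping is unknown, so let these checks decide. If you find it, remake the allele where losing the downstream portion causes a frameshift and an early stop before you test compensation.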